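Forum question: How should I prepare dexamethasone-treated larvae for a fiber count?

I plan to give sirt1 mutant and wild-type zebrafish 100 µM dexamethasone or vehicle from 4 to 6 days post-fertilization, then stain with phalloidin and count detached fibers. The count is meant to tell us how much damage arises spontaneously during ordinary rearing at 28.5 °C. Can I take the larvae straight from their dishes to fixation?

Best answer: Yes. Fibers generally look intact after this course, which becomes a problem when you want to compare how susceptible genotypes are. For that purpose, a final hour at 39 °C is a workable way to bring out detachment. You are asking about spontaneous damage at rearing temperature, however, and heating would create new lesions that don't belong in your count. A result near zero is a valid answer to your question. Keep every group at 28.5 °C, fix directly, and count blind against the vehicle controls.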